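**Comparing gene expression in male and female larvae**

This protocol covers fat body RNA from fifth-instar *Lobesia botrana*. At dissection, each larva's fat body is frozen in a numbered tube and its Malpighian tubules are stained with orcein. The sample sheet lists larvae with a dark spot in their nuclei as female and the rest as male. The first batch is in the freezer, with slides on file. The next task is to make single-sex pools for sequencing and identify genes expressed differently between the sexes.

Do not pool from the current labels, because the "male" tubes may include females. The spot is sex chromatin, formed by copies of the W chromosome. In females of this species, it is clear in third instars, tiny or absent in highly polyploid fifth-instar nuclei, and fragmented in adults. Females hidden in male pools would shrink real expression differences.

1. **Relabel every negative as undetermined.** Even flawless staining cannot establish a male at this stage.
2. **Reread many nuclei on each slide, including smaller ones.** A consistent body identifies a female, however small it is. Searching smaller nuclei is an untested fallback, so finding nothing leaves the label undetermined.
3. **Collect a new batch and sex it by the gonads.** Look for testes or ovaries while removing the fat body. This supplies the confirmed males that the slides cannot. Third instars are easier to score by staining, but would not answer a question about fifth-instar expression.
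4. **Take both sexes from that batch.** Comparing old females with new males would confound sex with collection date.
5. **Check the slide method on the same animals.** Fix tubules briefly in Carnoy fixative, stain with 1.5% lactic acetic orcein, and score blind. The share of known females scoring positive is the sensitivity, s. It needs measuring locally because the stage pattern is a qualitative observation from one population, with no known miss rate.
6. **Keep estimates separate from tube labels.** With F females and U undetermined among N larvae, the first batch's female fraction lies between F/N and (F+U)/N. If known males never score positive, F/(N × s) estimates it, but cannot tell you which negative tubes hold females.
7. **Pool only animals of confirmed sex, with independent replicate pools for each sex.** Once tissues are mixed, a wrongly assigned animal cannot be removed.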